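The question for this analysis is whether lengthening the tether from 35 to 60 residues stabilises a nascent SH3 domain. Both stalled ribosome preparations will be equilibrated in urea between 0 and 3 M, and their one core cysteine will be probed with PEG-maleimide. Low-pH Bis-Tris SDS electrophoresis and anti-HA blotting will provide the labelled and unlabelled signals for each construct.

Stability will be judged from intensity ratios, with boxes fitted to each lane. Fixed boxes are unsafe because earlier exposure to intermediate urea can speed up peptidyl-tRNA, even on an SDS gel. As the evidence rests on one protein system, we will test both tethers by running unlabelled titrations beside portions digested with RNase A after incubation. Uniform migration after digestion will identify any downward shift as tRNA-dependent, and we will not count it as unfolding or proteolysis. Persistent unevenness will trigger checks for partial digestion, degradation and gel distortion.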